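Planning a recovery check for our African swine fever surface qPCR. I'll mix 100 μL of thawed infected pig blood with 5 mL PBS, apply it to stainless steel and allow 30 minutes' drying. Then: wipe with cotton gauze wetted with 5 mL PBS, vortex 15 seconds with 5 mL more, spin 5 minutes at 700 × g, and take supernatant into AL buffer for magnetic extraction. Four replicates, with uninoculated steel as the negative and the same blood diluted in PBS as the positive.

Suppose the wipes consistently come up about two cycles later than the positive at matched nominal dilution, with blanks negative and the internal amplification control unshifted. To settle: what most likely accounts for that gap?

Two cycles is roughly fourfold, so we need to find about three quarters of the DNA. Extraction and PCR are shared with the positive, and the unshifted amplification control argues against inhibition. But only the wipes go through steel, gauze and, as written, the spin, so those losses won't cancel.

Could the spin be responsible? This virus associates with red cells, so pelleting deserves a thought. However, thawing has lysed most of those cells, and five minutes at 700 × g leaves virions and most membrane fragments suspended. Some clumps will sediment, but they would have to carry most of the virus, which is unlikely.

Now we look at collection. About 5 mL is unlikely to dry fully in 30 minutes, so we are wiping a partly wet film with already wet gauze. Some stays on the steel, and a 15-second vortex releases only part of what lodges in the cotton. Recovering roughly half at each step would explain the whole gap. Such brief drying should barely damage the DNA.

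So we most likely have incomplete pickup from the steel and incomplete release from the gauze, giving about 25% overall recovery. Spiking the inoculum directly onto gauze would separate pickup from the later losses.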